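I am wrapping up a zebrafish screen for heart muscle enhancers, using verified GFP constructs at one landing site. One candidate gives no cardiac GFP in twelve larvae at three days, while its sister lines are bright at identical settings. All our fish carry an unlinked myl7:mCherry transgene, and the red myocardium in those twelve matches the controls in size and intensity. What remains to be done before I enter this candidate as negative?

Score GFP within the red myocardium in the images you already have, and enter the candidate as negative if it sits at background. Use the mCherry channel to outline both chambers, then apply the same green threshold that you used for the sister lines.

A blank reporter becomes ambiguous when nothing else shows that the target cells are present. A transgenic line can lose those cells or alter their identity, and a shared landing site offers no protection against that. In such a case you would stain for an independent marker and withhold judgement if it were missing too.

Your unlinked myl7 label has already answered that question. It identifies cardiomyocytes without relying on the candidate enhancer, and it looks normal in the same larvae that lack GFP. An antibody stain would only repeat that evidence.

Write, "No GFP was detected in myl7:mCherry-positive cardiomyocytes in twelve of twelve larvae at three days." Count the candidate among the inactive designs for this screen, and keep the age in your table, since you have not tested other stages.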